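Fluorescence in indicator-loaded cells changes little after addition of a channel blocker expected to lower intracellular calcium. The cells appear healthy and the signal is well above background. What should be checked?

First check that the detector isn't saturated, because a signal well above background may be too bright to show a fall. Inspect raw pixel values, and reduce illumination or gain until the brightest cells sit around half to two thirds of the range.

If the images are in range, the likeliest explanation is that the channel contributes little to resting calcium. Many channels are mostly closed at rest, so blocking them changes little. Activate the channel, for example with 50 mM KCl for voltage-gated channels, and compare responses after five to ten minutes in blocker or vehicle.

Next, test whether the indicator can report a decrease. Apply calcium-free saline with 1 mM EGTA, then finish with about 5 µM ionomycin in normal calcium. A fall with calcium removal but not with blocker points to the drug or a different entry route. Try fresh stock, confirm the concentration and delivery, and compare an unrelated blocker.

Little response to either treatment suggests overloaded or compartmentalised dye, especially if the cells look punctate. Use 1 to 2 µM AM ester at room temperature and allow 20 to 30 minutes for de-esterification.

If ionomycin works but calcium removal does little, resting influx may be too small to see. Fura-2 is better than Fluo-4 for small decreases, and manganese quench at 360 nm measures entry more directly.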